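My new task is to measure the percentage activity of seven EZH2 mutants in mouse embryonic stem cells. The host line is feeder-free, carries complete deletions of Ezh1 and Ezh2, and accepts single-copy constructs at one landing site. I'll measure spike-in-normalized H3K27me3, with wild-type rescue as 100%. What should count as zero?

Position effects would be most people's concern, but every construct goes into the same site.

The customary zero is empty vector. I pause over it because cells missing a protein can recruit a substitute, and subtracting the substitute's work shortchanges the test samples. EZH1 can rise after EZH2 knockout and recede once any assembling EZH2 is supplied, even a dead one. That probably inflates the empty-vector signal, and is why a dead rescue can be the better zero.

But this requires an Ezh1 gene, and my host has none. With both catalytic subunits gone, there is no PRC2 activity for a rescue construct to displace. I'll set empty vector to 0%, subtract it from each signal, and divide by the similarly corrected wild type.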